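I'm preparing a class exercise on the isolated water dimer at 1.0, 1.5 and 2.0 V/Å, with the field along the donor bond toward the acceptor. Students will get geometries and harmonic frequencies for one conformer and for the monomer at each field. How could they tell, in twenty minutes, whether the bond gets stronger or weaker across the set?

They will be inferring an energy from an indirect sign, which fails if the applied influence moves the two differently. A field can do that. It strengthens this bond while leaving the contact length nearly flat, and near 0.5 V/Å it lowers the donor stretching frequency even though binding marginally weakens. That is why strength is reported as binding energy against monomers in the same field.

Your set, however, starts at 1.0 V/Å, and you want only a direction. Across that range the red shift follows binding qualitatively, so the customary spectroscopic reading works.

Have them identify the donor O–H stretch from its displacements and plot its frequency against field. They should see it fall, and can correctly read that as strengthening, with no further calculations.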